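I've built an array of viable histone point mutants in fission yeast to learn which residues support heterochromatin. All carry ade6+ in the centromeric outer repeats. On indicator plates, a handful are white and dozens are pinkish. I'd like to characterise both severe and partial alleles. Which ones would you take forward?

Most people would rank by paleness, which finds severe defects but is a weak guide to partial ones, possibly because mutations also affect pigmentation. Instead, pin every allele on adenine-free PMG at 32°C until a sir2Δ control outgrows wild type, around five days. Classify growth as strong, intermediate, slightly raised or wild type. Advance both upper classes regardless of shade, without reserving room for pinkish alleles. This rule has limited support and comes from deletion mutants, so check which readout better recovers alleles already known to disrupt silencing.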